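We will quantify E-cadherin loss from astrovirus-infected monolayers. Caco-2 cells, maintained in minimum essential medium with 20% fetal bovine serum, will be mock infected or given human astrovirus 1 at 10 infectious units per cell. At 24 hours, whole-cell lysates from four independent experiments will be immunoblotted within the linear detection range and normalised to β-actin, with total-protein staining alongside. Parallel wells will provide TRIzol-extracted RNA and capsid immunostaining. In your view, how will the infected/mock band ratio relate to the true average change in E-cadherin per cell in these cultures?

Your ratio measures E-cadherin per unit of β-actin, so it equals the change per cell only if actin per cell stays about the same. Astrovirus can reorganise the actin cytoskeleton and loosen junctions, but rearranging actin does not remove it from a whole-cell lysate. Likewise, E-cadherin that has merely moved inside the cell is still counted. To conceal a true halving, actin per cell would have to halve too. That is unlikely in 24 hours for such an abundant, long-lived protein, and your total-protein stain would reveal a selective shift of that size.

I also considered whether the two lysates represent different populations, because infected cells might detach before harvest. Human astrovirus 1 generally causes little cell death in Caco-2 monolayers at this stage, so the substantial, selective loss needed to distort the average is unlikely. Some cells may escape infection even at your dose, but they are properly part of the culture average you asked about. The capsid staining will show how many there are and whether the monolayer is intact.

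Caco-2 is a cancer line, and its junctional response could differ from that of normal intestinal epithelium. That limits how far you can generalise, but it introduces no error into this comparison, since both arms use the same cells and your question concerns these cultures.

I expect the normalised infected/mock ratio to track the true average change in full-length E-cadherin per cell, within ordinary blotting error of roughly 10–20% and without an important bias in either direction. A ratio of 0.5, for example, would mean about half as much per cell across the monolayer. Agreement with total-protein normalisation will support that reading, and the RNA will help you judge whether reduced transcript levels contribute.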